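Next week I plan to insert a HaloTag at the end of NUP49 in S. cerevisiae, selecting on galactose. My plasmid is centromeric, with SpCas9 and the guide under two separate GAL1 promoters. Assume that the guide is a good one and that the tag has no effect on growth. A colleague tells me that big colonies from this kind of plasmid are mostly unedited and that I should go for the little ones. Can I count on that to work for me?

Yes. An insertion made with a good guide on that plasmid is exactly the case in which picking small colonies works. The two GAL1 sequences recombine, which takes out the Cas9 cassette while the plasmid stays selectable. That is why the big colonies disappoint, with something like one in twenty edited. Among the little ones you can expect up to nine in ten.

The advice holds even though your tag is harmless, and the tagged clones will grow normally once they have shed the plasmid. Your assumption about the guide does matter, because a poor guide gives few or no edits however you pick. Any individual small colony can also be negative, so you still need to genotype.

For timing, you could leave the selective plates, made with 20 g/L galactose, at 30°C for 4 days, then patch on the same medium for another 1–2 days at that temperature. Take eight or so small colonies, run PCR across the NUP49 insertion site, and keep the positives that sequence correctly.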